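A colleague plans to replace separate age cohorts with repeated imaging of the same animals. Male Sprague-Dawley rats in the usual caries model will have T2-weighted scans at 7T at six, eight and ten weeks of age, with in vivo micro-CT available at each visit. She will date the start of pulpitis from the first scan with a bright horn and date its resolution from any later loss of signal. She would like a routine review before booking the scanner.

Both dating rules need replacing. Sound horns in these rats are almost always bright without inflammation, and they are already bright at four weeks. Nearly every tooth would therefore be assigned an onset at the first visit. Later, teeth whose pulp had become exposed could be scored as recovering. Following the same animal removes neither error.

The plan should be revised in six ways.

1. Include sound rats of matching age at every visit, and keep the settings identical. A repetition time of 3500 ms, an echo time of 36 ms and 0.3 mm slices will serve.
2. Stage each lesion at each visit from micro-CT alone, as moderate for middle-third dentin, deep for inner-third dentin, or exposing the pulp.
3. Log brightness restricted to a horn as nondiagnostic. Horns under moderate lesions contain some inflammatory cells but resemble healthy ones.
4. Under deep unexposed lesions, log inflammation when coronal brightness clearly outruns that of the controls. This judgment has no validated cutoff or established accuracy. Peak signal normalized to the deep masseter is no substitute, as it does not reliably distinguish unexposed lesions from sound teeth.
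5. Never log darkening at an exposure as resolution. That zone coincides with dense inflammatory cells, and inflammation continues outside it. A signal-free root canal, on the other hand, can be uninflamed.
6. Take teeth from a subset at each age for histology with CD43 and CD68 staining.

She may wonder why healthy horns are bright. The cause is unsettled. Cusp wear might increase their water content, or young horns might simply be rich in water. The revisions are the same under either explanation, so she need not resolve this first.

She should book the scanner with the added controls, use the series to follow advanced lesions, and assess early pulpitis and severity from the stained subsets.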